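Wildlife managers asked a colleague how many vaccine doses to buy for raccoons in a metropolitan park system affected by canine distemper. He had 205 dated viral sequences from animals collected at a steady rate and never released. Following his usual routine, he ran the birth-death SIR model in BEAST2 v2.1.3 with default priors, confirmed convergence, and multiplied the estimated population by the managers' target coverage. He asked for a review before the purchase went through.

The dose count inherits any error in population size N, and this setup can make N about five times too large. It can also make the per-pair transmission rate β about ten times too small. Since early growth follows βN, the errors partly offset each other, and the fit can look sound while most of the vaccine goes unused. Neither convergence nor a fixed topology protects against this.

Before the purchase, he should cross-check with approximate Bayesian computation using a tree-shape kernel, which tends to get much closer on N and β. His removal and sampling estimates can stay, as BEAST2 handles those better.

He first needs a bifurcating maximum-likelihood tree, rooted and calibrated by collection date. Every proposed parameter set then gets about ten simulated trees, cut at random to 205 tips. Each observed or simulated tree is ladderized, and its branch lengths are divided by their average.

The similarity K of two trees is the sum of Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over every pairing of their internal nodes, starting from λ = 0.35 and σ = 2. The quantity d² is the sum of squared differences in corresponding child branch lengths, and Δ is zero at tips or where child configurations disagree. A proposal's score k is K(A,B)/√[K(A,A)K(B,B)], averaged over its simulations.

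His chain should run about 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]). That rule assumes uniform priors and symmetric proposals, and otherwise needs both ratios included. At step t, τ = 0.01 + 0.01·exp(−0.0025t), reduced further if scores hardly distinguish proposals.

He should then graph N against β and compare βN between methods. Similar products with a larger N from BEAST2 point to an inflated order. The evidence is largely idealized and other teams' results conflict, so he should test both pipelines on simulated alignments like his, then calculate doses from the more accurate N without applying a stock correction.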